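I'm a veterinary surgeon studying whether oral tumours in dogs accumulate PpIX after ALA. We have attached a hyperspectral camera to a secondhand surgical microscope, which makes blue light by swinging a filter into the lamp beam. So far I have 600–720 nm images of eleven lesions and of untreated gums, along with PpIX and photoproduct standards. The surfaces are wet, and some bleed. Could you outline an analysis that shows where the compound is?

Start by plotting spectra from untreated gums, including the glints. You may find that some run downhill and others uphill. Autofluorescence fades toward 720 nm, whereas white light escaping the filter increases, and their balance changes from spot to spot. Instrument calibration leaves that stray contribution in place.

The key choice is therefore a linear baseline with no restriction on its direction. Use least squares to fit your standards, each weighted by zero or more, plus b₀ + b₁(λ − 660)/60 with free coefficients. A downward-only baseline would mistake the leak for noise or fluorophore and probably understate weak lesions. Nobody should assume how large that effect is on your microscope, so insert known PpIX signals into the gum spectra and test recovery. Extend the line only if those blanks leave consistent residual shapes.

Then let each pixel's precision control its visibility. Obtain the 99.99% half-width h for PpIX amplitude a from s²(AᵀA)⁻¹, using residual variance s² and design matrix A. Colour it with opacity 1 − h/a when a exceeds h, and leave it clear otherwise. Bleeding areas can conceal PpIX, and identifying tumour still requires histology.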